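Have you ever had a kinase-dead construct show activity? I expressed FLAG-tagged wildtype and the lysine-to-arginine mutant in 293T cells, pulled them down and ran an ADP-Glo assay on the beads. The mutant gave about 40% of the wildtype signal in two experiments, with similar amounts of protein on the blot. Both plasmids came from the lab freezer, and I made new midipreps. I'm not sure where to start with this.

My best bet is that a kinase or ATPase is coming down with your protein. ADP-Glo detects ADP from any source, including chaperones such as Hsp70. Lysine-to-arginine mutants can also retain activity, and a freezer plasmid can be mislabeled or mixed, so send both midipreps for whole-plasmid sequencing now.

Next, compare pulldowns from empty vector, wildtype and mutant cells, each with and without substrate, alongside an ATP-only blank. If empty vector matches the mutant, you have background to subtract and the mutant is probably dead. Signal above that without substrate suggests an associated ATPase or autophosphorylation. Include a selective inhibitor if one exists, since signal that survives it probably comes from another enzyme.

To clean up the beads, try three washes with 500 mM NaCl and 0.1% Triton, then two in kinase buffer, and elute with 3xFLAG peptide at about 150 µg/mL. Run a short time course too, because a wildtype reaction that has plateaued makes the mutant look relatively more active.

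If substrate-dependent activity persists with the correct sequence, change the catalytic HRD aspartate to asparagine. Loss of signal would suggest your original mutant was leaky. If it remains, suspect an associated kinase, including the endogenous version of yours. A phosphospecific blot or radiolabeled ATP assay is a good fallback because it measures phosphorylation of your substrate directly.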